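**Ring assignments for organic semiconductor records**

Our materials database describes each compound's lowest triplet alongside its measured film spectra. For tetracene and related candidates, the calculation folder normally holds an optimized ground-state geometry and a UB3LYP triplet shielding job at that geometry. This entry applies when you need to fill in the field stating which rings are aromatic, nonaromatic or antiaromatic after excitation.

Confirm UB3LYP labels with a second method before entering them. In small acene triplets, its NICS(1)zz is roughly 10–30 ppm more positive than full π-space CASSCF, so nonaromatic rings can look antiaromatic even when ⟨S²⟩ is almost 2.

1. Choose state-optimized CASSCF-GIAO if the entire valence π space is affordable, because it captures nondynamic correlation. Tetracene needs eighteen electrons in eighteen orbitals, which may be out of reach.
2. Otherwise, pair UB3LYP-GIAO with UHF-GIAO, which is usually biased in reverse. Match the geometry and basis so that only the method changes.
3. Record −σzz at 1 Å above each ring center, with z normal to the ring. Keep only the orbital part, to allow comparison with ground states.
4. Enter labels on which the pair agrees. For modest values spanning zero, enter "probably nonaromatic" with both numbers, since the sign depends on the method.
5. Apply no fixed correction. Evidence beyond three rings is thin, the bias may shrink with size, and the pair need not enclose the true value. Check doubtful rings for near-zero isotropic NICS(0) and NICS(1).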